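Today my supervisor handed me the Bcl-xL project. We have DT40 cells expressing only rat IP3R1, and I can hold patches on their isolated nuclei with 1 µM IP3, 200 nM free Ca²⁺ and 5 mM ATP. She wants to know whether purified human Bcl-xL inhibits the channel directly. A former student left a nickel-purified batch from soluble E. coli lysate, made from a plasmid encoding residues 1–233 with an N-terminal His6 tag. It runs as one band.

The plasmid is right, but I do not yet know whether the protein kept its tail. Bcl-xL can be clipped in bacteria, and neither this tag nor a routine gel would tell me. Unlike purified Bcl-2, it appears to need that anchor to inhibit IP3R1.

I will send an aliquot for intact mass first. If it comes back short, I will remake it from inclusion bodies. Because folding cannot prove function, I will also test 8–500 nM against liposomes with 100 nM Bax and 20 nM cBid. A few tens of nanomolar should roughly halve dye release compared with omitting Bcl-xL.

Once I have confirmed that our IP3 dose is submaximal, I will patch with 0.1, 0.3 and 1 µM protein. My controls will be vehicle, deliberately truncated Bcl-xL, purified anchorless Bcl-2 and full-length K87D that still protects liposomes. I will also look for sensitization at 100 nM IP3. The published evidence is slim and conflicting, so my own comparison must decide whether the anchor matters here.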